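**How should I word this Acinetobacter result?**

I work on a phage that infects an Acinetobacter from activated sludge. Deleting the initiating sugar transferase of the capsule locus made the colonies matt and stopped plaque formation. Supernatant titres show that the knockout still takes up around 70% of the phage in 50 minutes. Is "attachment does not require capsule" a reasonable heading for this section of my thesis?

**Best answer:** That heading goes beyond your data. Matt, resistant cells can still carry long polysaccharide chains. In Klebsiella, even the equivalent knockout, ΔwcaJ, can retain them and soak up most phage in an hour, whereas other rough mutants take up hardly any. Findings differ among labs and may not transfer to Acinetobacter, so test your isolate.

Get at least one mutant in a different capsule gene. Prepare hot phenol-water extracts from about 10⁹ CFU of each mutant and the parent, removing protein, nucleic acid and lipooligosaccharide. Compare polymer sizes on 12% SDS-PAGE with alcian blue. That dye is nonspecific, so verify bands with antiserum or a capsule-specific depolymerase.

Then assay equally dense suspensions at 10 and 60 minutes, ending the parent's assay before its burst. Use 100 × (1 − free titre / cell-free titre at that time).

If only mutants with long chains accumulate phage, leftover polysaccharide is your leading explanation. Binding without detectable polymer would support your heading. Meanwhile, write "The mutant still adsorbs phage, and residual capsule has not been excluded."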